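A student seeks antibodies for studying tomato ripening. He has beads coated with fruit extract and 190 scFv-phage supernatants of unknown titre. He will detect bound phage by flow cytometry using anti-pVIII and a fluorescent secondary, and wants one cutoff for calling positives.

1. Why might washing before anti-pVIII mislead him?

Nonspecifically adhering phage still get labelled, so high-yield cultures can cross the cutoff without recognising anything.

2. What should he do instead?

He should add anti-pVIII at 1 µg/mL to the unwashed mixture, shake for an hour, then wash. Suspended phage probably capture spare antibody, steadying background while binders remain visible.

3. How can he check this, given the thin evidence?

He should stain scFv-free phage at 10^8 to 10^10/mL both ways, choose the flatter, less scattered baseline, and confirm that a known binder still shows.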